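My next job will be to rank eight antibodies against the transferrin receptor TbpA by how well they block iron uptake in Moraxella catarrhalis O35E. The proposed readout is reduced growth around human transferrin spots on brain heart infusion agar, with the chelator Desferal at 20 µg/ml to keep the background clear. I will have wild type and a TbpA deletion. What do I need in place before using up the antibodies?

I need plates on which losing the receptor actually stops growth. On this agar at 20 µg/ml Desferal, O35E without TbpA grows on transferrin just like wild type, even with no lawn. A perfect receptor blocker could therefore look useless.

At 30–50 µg/ml the deletion fails and wild type grows fully. Adding antibody changes the assay, so I'll check both strains at 30, 40 and 50 with my actual transferrin dose and antibody buffer, including protein-free spots. I'll rank the antibodies at a concentration where the deletion stays blank and untreated wild type thrives only on transferrin.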